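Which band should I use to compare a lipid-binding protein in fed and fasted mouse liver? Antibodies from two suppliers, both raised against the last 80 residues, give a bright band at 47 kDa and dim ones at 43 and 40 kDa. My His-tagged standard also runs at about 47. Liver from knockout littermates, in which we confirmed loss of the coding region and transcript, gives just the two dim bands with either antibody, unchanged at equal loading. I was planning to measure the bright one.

A band's brightness tells you how much antibody bound there, whereas its dependence on the gene is what ties it to your protein. You have that evidence for 47 kDa, so go ahead.

Choosing the brightest band goes wrong when the only support is supplier agreement and a tagged standard. Antibodies sharing an immunogen can share an off-target, and a tag can drag the standard up to that off-target's position, leaving the real protein as a dim band further down. Someone in that position needs an antibody to another region, an untagged reference and a depletion test of every candidate.

Your littermates settle the matter. The bright band vanishes in a knockout that you verified, in the tissue you are studying, with the antibodies you will use. The dim bands remain and are probably nonspecific. Further identification work is unnecessary, and the routine procedure applies:

1. Collect fed and fasted livers at the same time of day, sampling the same lobe, and homogenize them in cold buffer with protease inhibitors.
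2. Assay protein concentration and blot a dilution series of pooled lysate. Choose a load at which the 47 kDa signal is proportional to the amount applied.
3. Run equal loads with both groups represented on each gel. Include the pool on every gel if you need several.
4. After transfer, image a total-protein stain, since fasting can alter common housekeeping proteins.
5. Probe all membranes with the same one of your two antibodies and capture unsaturated images.
6. Measure only the 47 kDa band, subtract local background and divide by that lane's total-protein signal. Scale to the pool when combining gels.
7. Compare the groups, treating each mouse as one replicate.

When you write it up, show an uncropped blot containing the knockout lane so that readers can see why you chose that band.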